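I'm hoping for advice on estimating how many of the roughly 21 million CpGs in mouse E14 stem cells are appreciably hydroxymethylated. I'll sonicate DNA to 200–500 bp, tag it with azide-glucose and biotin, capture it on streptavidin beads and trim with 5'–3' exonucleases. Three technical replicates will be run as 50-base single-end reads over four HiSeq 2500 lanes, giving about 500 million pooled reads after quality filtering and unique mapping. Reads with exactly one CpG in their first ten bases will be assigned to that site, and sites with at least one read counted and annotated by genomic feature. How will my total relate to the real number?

I'm wondering how easily a CpG earns one read at this depth. Spread randomly over roughly 2.5 billion bases, 500 million reads would put a given CpG in the first ten bases about twice. If only a tenth were background or incompletely trimmed fragments, that would still hit roughly 15% of CpGs, or up to three million sites. Imperfect trimming also favours unmodified neighbours of real sites.

Even genuine reads pose a problem. Hydroxymethylation varies between cells, so deep sequencing of enriched DNA detects sites modified in only a tiny fraction of molecules, and your rule counts them equally with strongly modified ones. Losing repeats and closely spaced CpGs pushes the other way, but I doubt it offsets millions of extra calls.

I expect your total to substantially overestimate the appreciably hydroxymethylated sites, plausibly severalfold. It will climb with depth towards the number of scorable CpGs, and the annotation will drift towards their genomic distribution. I'd keep the replicates separate, require reproducible signal above a threshold set against an enzyme-free control, and subsample reads to check that the count stabilises. Calibrating some sites by oxidative bisulfite or TAB sequencing would then tie “appreciably” to an actual modification level.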